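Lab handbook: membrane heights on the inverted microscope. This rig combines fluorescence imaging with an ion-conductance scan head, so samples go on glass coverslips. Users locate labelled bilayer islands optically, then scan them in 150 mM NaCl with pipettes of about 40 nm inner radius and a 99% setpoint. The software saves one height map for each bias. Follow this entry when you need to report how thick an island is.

1. Scan at +100 and −100 mV, waiting 2–5 minutes after switching so that the signal settles.
2. Do not average the heights. Pipette standoff peaks near zero surface charge and declines on both sides, so a charge error survives in the mean.
3. Level, align and subtract the maps to get Δh = h(−100) − h(+100). Thickness drops out, leaving an island-minus-glass charge contrast of about 5.8 mC/m² per nm.
4. Measure a stacked step that vanishes in the difference map, if one exists. Equal charges give equal standoffs, so this step is a real thickness.
5. Otherwise, use atomic force microscopy (AFM) at about 100 pN, or simulate the standoff d with a Poisson–Nernst–Planck model. Enter your own pipette geometry, because standoff scales with radius.
6. For the model, fit the glass charge to approach curves at both biases, then add the contrast to get the island charge. Calculate t = h − d(island) + d(glass) at either bias.
7. Report both raw heights with t. The correction has been examined only on mica, so verify it by AFM. Corrected polarities agree largely by construction.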